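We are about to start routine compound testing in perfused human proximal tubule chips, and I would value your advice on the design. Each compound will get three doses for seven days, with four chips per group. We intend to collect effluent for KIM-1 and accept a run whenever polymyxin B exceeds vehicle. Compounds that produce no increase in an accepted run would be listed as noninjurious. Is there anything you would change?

I would change the rule for a negative. Your acceptance test establishes that the chips respond to polymyxin B, yet another compound may kill cells with no clear KIM-1 increase, as ochratoxin A does. A flat result does not imply hidden toxicity, but you need the cells to tell you which case you have.

Keep your groups, with polymyxin B at 1 μM, and end every run by imaging all the chips. Load calcein AM, ethidium homodimer-1 and Hoechst 33342 through the lumen, and score a minimum of three randomly chosen regions in each tubule. Subtract dead cells from nuclei, divide by nuclei and multiply by 100 to get one viability value per chip. Set the nuclear totals beside those for vehicle too, or you will miss cells that came off during the week.

Send inlet medium and effluent for LC–MS/MS of parent and metabolites, and perfuse an unseeded chip to see how much the hardware removes. Replace "noninjurious" with "no detectable injury", and reserve it for doses that pass on KIM-1, counts and exposure together.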